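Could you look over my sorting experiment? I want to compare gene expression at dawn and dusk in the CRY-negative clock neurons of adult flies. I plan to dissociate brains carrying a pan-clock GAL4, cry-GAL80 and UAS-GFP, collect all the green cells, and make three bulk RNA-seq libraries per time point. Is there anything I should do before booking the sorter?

Inspect intact brains first. Some CRY-positive neurons, including s-LNvs, keep their label when cry-GAL80 is combined with a particular clock driver. If yours does this too, their transcripts will enter your libraries. Assume any group in the parent line could reach the tube until staining excludes it. Stain about ten brains with GAL80 and ten without for PER and PDF, image the same bright, non-stochastic GFP identically, and tally green cells by group. Book the sorter if only your targets remain. If others are even weakly green, switch to a narrower driver and check that before sorting.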